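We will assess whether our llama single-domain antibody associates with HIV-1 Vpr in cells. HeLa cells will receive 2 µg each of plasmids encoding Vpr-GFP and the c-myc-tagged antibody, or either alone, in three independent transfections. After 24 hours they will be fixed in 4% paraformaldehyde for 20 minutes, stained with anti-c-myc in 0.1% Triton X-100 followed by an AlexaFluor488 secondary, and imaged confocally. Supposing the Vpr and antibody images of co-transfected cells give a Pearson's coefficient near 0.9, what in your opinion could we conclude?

A confocal microscope distinguishes labels by their excitation and emission wavelengths, and Pearson's coefficient measures how closely the two resulting images agree, pixel by pixel. It is informative only if each image reports a different molecule. GFP and AlexaFluor488 are both excited by the 488 nm laser and emit at roughly 510 and 520 nm, so ordinary filters cannot separate them. GFP also remains fluorescent after this fixation and permeabilisation.

A coefficient near 0.9 would therefore tell you nothing about association. Both images would contain the same mixture of Vpr and antibody signals, and would correlate strongly even if the proteins occupied different compartments. Three transfections would simply reproduce the artefact. Your single-plasmid controls should expose it, since each will appear in both channels.

One might also wonder whether GFP, at about twice the mass of Vpr, could drive the overlap or alter where Vpr sits. That would require the antibody to bind GFP or the fusion to mislocalise, and neither can be assessed until the signals are separated.

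Replace the secondary with an AlexaFluor647 conjugate, scan sequentially, and confirm with the single transfections that each label stays in its own channel. Include the antibody with GFP alone, and Vpr-GFP with an irrelevant single-domain antibody. Overlap or redistribution specific to the matched pair would then support association in cells, although it would not by itself prove direct binding.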